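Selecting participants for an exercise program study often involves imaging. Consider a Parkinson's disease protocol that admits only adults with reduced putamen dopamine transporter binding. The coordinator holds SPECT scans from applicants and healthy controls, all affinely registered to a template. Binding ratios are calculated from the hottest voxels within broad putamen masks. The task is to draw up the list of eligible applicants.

These images arise by stretching every head to a common size. Because striatal volume follows intracranial volume^0.4, small heads acquire disproportionately large striata. A fixed voxel count then samples only peak uptake, overstating binding and potentially excluding eligible applicants.

Before deciding eligibility, recompute each ratio from **N = round((10,000 mm³ / voxel volume) × DET^0.6)** voxels per side, where DET is the absolute affine determinant from native to template millimeters. Judge the lower side against a cutoff rebuilt from identically processed controls. The correction is partial, so confirm that the controls' dependence on DET weakens.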